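Any step that divides a sample into something kept and something discarded can change its makeup, because components differ in where they go. Two things I've read bring this home.

Cultured pieces of mouse gut drop their finger-like villi into the medium overnight. Those villi may hold all the detectable response to a stimulus, so pouring off the medium leaves tissue that apparently did nothing.

Likewise, clearing protein from plasma can drag bound steroids into the waste pellet, and the liquid then reads low. Digesting the protein first improves recovery, probably by setting them free. In neither case does the retained sample advertise the loss.

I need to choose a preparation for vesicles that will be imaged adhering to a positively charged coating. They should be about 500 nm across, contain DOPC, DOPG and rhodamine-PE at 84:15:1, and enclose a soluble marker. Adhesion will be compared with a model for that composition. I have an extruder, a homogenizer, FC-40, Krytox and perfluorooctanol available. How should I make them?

Fusing small vesicles in oil droplets suits the size and cargo, but it means keeping the water and discarding the oil. That oil is my culture medium or protein pellet, and any lipid favouring it would be underrepresented.

The oil's role is only suspected, but the outcome for this mixture is known. Relative to DOPG, only about a third of the DOPC and dye make it through. Starting at 15% DOPG would give me about 35%, and I could fault the model for adhesion caused by extra negative charge.

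I have no equivalent of the spin or digestion that rescues those other samples, so I'll use droplets and allow for the loss. The pilot will have 5.4 mM lipid and 20 mM Mg²⁺, in two volumes of FC-40 with 20 mM Krytox and 1.4% neutral fluorosurfactant, homogenized at about 29,000 rpm for three minutes. Internally standardised LC-MS before and after will give relative retentions. I'll weight each lipid by target divided by retention, expecting roughly 5.5% DOPG once normalised. Retention may change with the recipe, so I'll bracket from 4% to 9% and measure the finished lipid ratios before imaging anything.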